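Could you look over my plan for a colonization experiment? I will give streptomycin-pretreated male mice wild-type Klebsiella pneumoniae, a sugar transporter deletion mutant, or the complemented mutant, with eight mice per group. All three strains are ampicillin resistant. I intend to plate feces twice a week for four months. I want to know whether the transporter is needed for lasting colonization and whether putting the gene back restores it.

A fecal count comes from the bacteria that leave a mouse in one small sample and then grow on your plate, so it measures shedding. In this model, derivatives of one K. pneumoniae strain can still be in the gut two to three months after fecal cultures turn negative. A complemented mutant missing from feces can resemble the wild type in the proximal intestine and colon, at roughly 10 to 100 times the nominal fecal detection limit. Your plan could therefore score a rescue as a failure.

Keep the twice-weekly cultures, and keep every mouse to the four-month endpoint, including those that stop shedding. At necropsy, collect the contents of the proximal intestine, ileum, cecum and colon in separate tubes, since a mutant may persist mainly in the lower gut. Weigh, dilute and plate each on your fecal medium, such as LB agar with 100 µg/mL ampicillin.

For each segment, give the load, detection limit and fraction of mice positive. Report shedding duration as its own result, and judge final colonization and internal rescue from the segments.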